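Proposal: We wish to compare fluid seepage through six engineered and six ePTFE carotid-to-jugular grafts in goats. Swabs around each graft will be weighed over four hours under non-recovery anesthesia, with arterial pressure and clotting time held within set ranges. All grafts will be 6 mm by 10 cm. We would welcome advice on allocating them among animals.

Review: Variable anticoagulation would be the obvious objection, but you already control clotting time. The natural allocation is one of each material per goat, which involves both of the head's main veins and leaves neither in reserve. Over about four weeks, either material can narrow its outflow, and together they can cause brain edema. Labs differ on this, so survival studies should favor one side and check the veins as they go.

That narrowing, however, is tissue growth, which cannot develop in four hours, and your animals will not be recovered. Sparing a jugular would double the number of goats for no benefit.

Use six goats, grafted on both sides. Put the engineered graft on the left in three chosen at random, balance the order of implantation, and compare seepage within each animal.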